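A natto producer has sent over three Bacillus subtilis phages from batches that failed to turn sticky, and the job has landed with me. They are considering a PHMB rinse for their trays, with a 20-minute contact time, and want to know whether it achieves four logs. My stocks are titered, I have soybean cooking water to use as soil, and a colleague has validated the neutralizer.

I should follow each phage through several times and dilutions before calculating any reduction. A lone 20-minute count could flatter this rinse, since PHMB may aggregate phages without harming them, and ten stuck together score as one. Validation only showed that neutralized rinse is harmless. I know of no direct evidence for these isolates, so my plates will have to tell me.

I'll start with at least 10⁷ PFU/mL in the soil, bracket the recommended dose, include water, and do everything three times. At 0, 2, 10, 20 and 30 minutes I'll transfer 0.1 mL into 4.9 mL of neutralizer, then plate a decimal series extending past the likely first empty plate.

Two questions decide the report. Does each dilution give about a tenth of the previous count? Does the titer hold or fall over time, allowing for the water tubes' variability? A recurring no means suspected aggregation and no kill figure, though plentiful survivors at or after 20 minutes could still fail the rinse. Two yeses permit log₁₀(water titer ÷ rinse titer). Even then I'll say "PFU reduction" until electron micrographs show empty heads or broken tails.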